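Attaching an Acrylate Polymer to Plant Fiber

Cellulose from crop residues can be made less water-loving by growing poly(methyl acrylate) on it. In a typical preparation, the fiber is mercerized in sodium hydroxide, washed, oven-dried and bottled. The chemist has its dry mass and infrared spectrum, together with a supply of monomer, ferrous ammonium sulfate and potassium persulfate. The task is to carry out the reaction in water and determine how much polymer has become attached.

The most important step comes a day before the reaction. Dried fiber must be reswollen, probably because drying closes its pores and hides the grafting sites. Used straight from the bottle, even mercerized cellulose may gain only a few percent in mass, whereas swollen fiber can nearly double.

1. Weigh 0.5 g of dry fiber and stir it slowly in 100 mL of water for 24 hours at room temperature.
2. Leave it in that water, in a flask fitted with a condenser in a fume hood.
3. Warm to 40 °C, add equimolar iron salt and persulfate, and stir for 10–15 minutes. A few millimolar is a starting guess, to be adjusted by trial.
4. Slowly add distilled methyl acrylate to 0.24 mol/L and hold at 55–65 °C for two hours.
5. Wash with water, remove free polymer by Soxhlet extraction with acetone for 72 hours, and dry. Confirm that a second extraction removes no more mass.
6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
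7. Check that the ester band near 1735 cm⁻¹ has grown relative to the mercerized fiber, since hemicellulose also absorbs there.

Because oxygen inhibits many radical polymerizations, a poor yield tempts the chemist to purge with nitrogen. Purging cannot swell the fiber, however, and this system tolerates air under a condenser. That tolerance may not extend to open beakers or other initiators. Check swelling first, followed by temperature, persulfate dose, reaction time and the liquid-to-fiber ratio. Cutting the iron to limit radical scavenging can lower the yield.

These conditions rest on limited evidence, and the shortest adequate soak is unknown. With any new fiber, compare soaked and unsoaked portions in replicate, and lengthen the soak until grafting levels off.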